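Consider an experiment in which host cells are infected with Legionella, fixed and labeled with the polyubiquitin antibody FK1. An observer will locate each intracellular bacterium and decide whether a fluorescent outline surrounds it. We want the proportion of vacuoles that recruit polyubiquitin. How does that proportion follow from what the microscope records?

The natural first move is to divide outlined vacuoles by all vacuoles. That assumes every coat is visible.

An outline is seen only when it stands out from its surroundings. If a fraction p of vacuoles is coated, and a fraction d of those coats is discernible, the observed fraction is p × d, ignoring false positives. A low count can therefore mean little recruitment or poor visibility.

Coats stand out in mouse bone marrow-derived macrophages. They generally do in U937 cells too, although experience varies, with one laboratory describing concealment by bright cytosol.

To test visibility in your cells, you need samples in which p should be high and near zero. Wild-type and dotA infections lasting 1–2 hours supply these. Image them alongside a secondary-only sample at matched settings below saturation.

A bright secondary-only sample calls for better blocking or imaging. Missing outlines in dim cytosol point to the antibody, permeabilization or infection. If FK1-dependent background hides the outlines, staining vacuoles isolated from both infections is worth trying.

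Calculate the proportion from whichever preparation clearly separates the strains, choosing intact cells when they do.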